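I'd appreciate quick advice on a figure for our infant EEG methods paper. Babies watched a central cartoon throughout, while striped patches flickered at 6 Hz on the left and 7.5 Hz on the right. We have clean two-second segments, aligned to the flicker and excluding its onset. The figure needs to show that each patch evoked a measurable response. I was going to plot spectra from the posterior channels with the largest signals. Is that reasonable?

Yes, those channels suit your purpose. They become risky when you compare attending to a patch with ignoring it, since that difference can be ipsilateral despite a contralateral response peak. Such a comparison calls for cluster-based permutation testing over the entire scalp. Your babies always watched the cartoon, and you are claiming only that the responses are present. Select the best channels for each frequency on half the segments, then plot evoked power, |mean(F)|², from the remaining segments' Fourier coefficients. Include the surrounding frequencies so readers can judge each peak against the noise.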